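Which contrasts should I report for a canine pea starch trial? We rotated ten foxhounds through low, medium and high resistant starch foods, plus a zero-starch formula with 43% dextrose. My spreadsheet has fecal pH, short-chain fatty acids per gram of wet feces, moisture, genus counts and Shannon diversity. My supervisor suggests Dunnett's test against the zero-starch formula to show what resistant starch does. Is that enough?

Dunnett's test alone could hand you three convincing "benefits" that all come from one upset gut treatment. Dextrose at that inclusion can produce diarrhea, probably osmotic, bringing higher pH, much lower fatty acids and a different community. Not every lab sees the same thing, so look at your own hounds.

First tabulate stool score, fecal dry matter, intake and weight change for each food. You want scores of 3.5–4, where 1 is liquid and 5 is hard. Don't trust collected fecal weight, because runny stool escapes collection.

Next, divide wet acid concentrations by the dry matter fraction and run all six pairwise contrasts. The division removes dilution, but it won't make a diarrheic control valid. Three similar pea foods, all equally far from the sugar formula, point toward a control problem. High Shannon diversity is no reassurance, as it can rise during diarrhea.

If you find diarrhea, report it as the probable driver and rerun the analysis on tolerated foods alone. Across low doses, a fourfold spread may leave total acids and genera nearly unchanged, which doesn't rule out benefits at higher doses.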